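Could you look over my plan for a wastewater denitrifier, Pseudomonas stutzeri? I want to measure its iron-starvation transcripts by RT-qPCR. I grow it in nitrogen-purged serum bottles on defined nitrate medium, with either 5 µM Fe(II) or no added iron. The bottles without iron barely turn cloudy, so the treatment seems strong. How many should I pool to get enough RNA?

Change the treatment before pooling. In nitrate-respiring P. aeruginosa, omitting iron nearly stops growth yet barely induces starvation transcripts, so neither thin cultures nor low cellular iron demonstrate a response. Adding the Fe(II)-binding protein calprotectin permits both growth and induction.

Keep your iron, include 1 mM calcium for tight binding, and pilot 0, 10, and 20 µM calprotectin. Choose the lowest dose that raises PrrF small RNA while viable counts climb. Results vary between laboratories and may not transfer to your species, so check your omission bottles alongside.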